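A pulldown is meant to tell you whether one protein holds on to another. Delete the binding domain, and you should recover less partner. With talin, which folds up on itself, you can recover more, possibly because the deletion opens the molecule and uncovers spare sites.

Now take mice fighting a virus. Remove either of the two main classes of T cell, and more may die. Remove both, and survival can be close to normal. The reason is unknown, but perhaps each class keeps the other from doing harm. In neither example can you count on the remaining parts carrying on as before.

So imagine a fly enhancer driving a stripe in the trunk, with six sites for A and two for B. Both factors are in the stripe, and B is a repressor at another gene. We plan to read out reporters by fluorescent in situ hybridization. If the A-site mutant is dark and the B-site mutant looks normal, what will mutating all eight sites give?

You are tempted to add the effects and answer darkness. But adding assumes that B does the same thing with or without A. Think of A as one class of T cell and B as the class it may be restraining. With A bound, B's sites would seem idle. Without A, they would shut the stripe off. You would credit A with activation and overlook B entirely.

So the stripe may well come back, and the singles cannot tell you. Build that double before naming either role. Stain all four reporters in one batch, normalize to a reference transcript, and subtract the A mutant from the double. A clearly positive difference says that B's sites repress and A's sites counter them.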